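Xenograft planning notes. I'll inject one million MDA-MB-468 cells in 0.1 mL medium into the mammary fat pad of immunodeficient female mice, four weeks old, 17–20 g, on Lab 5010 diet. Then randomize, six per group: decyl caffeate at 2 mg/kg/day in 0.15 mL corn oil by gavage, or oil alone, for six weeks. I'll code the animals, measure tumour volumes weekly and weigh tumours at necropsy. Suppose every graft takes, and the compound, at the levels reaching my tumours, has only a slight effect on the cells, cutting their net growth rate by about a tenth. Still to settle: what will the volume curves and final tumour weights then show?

I'll start with what the cells experience. They wait in suspension, pass through a needle and land in fat without their own blood supply. Many die, and the survivors take time to establish, equally in both groups. Treated cells then meet a daily pulse of compound, which I'm supposing averages out to a tenth off their net growth rate.

That small effect accumulates. With exponential growth, the treated-to-control ratio is the control's fold expansion raised to the power of minus 0.1. If the surviving graft expands roughly ten- to thirtyfold in six weeks, treated tumours finish at about 79 to 71% of control. Halving the final size would take ten control doublings, which seems too many for this fairly slow-growing line.

Could the cells also be going short because dosed mice eat less? Each mouse gets a little over 1 kcal of oil daily, roughly a tenth of her intake, but controls get the same oil and handling. The compound adds only about 40 µg a day. To rival the direct effect, it would have to suppress feeding enough to hold back weight gain for weeks, which is unlikely for this dose of a caffeate ester. Routine body weights would reveal it.

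The tighter limit is how differently individual grafts establish. With a rough spread of 30 to 40% between tumours, six mice per group gives a standard error on the difference of around 20% of the control mean, nearly as large as the effect.

I expect both curves to keep rising, overlapping for the first few weeks before the treated mean drifts lower, ending about four days behind. Final volumes and weights should average roughly 20 to 30% less, with individual tumours overlapping and the difference more likely than not missing statistical significance.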